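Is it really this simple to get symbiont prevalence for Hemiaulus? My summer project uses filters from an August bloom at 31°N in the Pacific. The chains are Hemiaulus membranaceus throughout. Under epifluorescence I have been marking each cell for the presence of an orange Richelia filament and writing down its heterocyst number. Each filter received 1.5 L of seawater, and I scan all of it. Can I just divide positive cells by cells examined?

Yes, you can, and the species is what settles it. Richelia inside H. membranaceus appears orange on filters, so it stands out from the red chloroplasts and your marks measure what you intend.

You would get a different answer for H. hauckii from the same region and season. Its symbionts sometimes emit only red light, and interference from the membrane can hide practically all of them. Prevalence then has to come from living cells squashed lightly on a glass slide, with trichomes recognised by shape. With no H. hauckii in your material, there is no reason to take that route.

For each filter, divide the number of positive cells by the number you could read clearly. Leave cells buried under debris out of that ratio, and say how many there were. If you also want abundance, divide the summed heterocysts by 1.5 L.

Keep track of which cells share a chain. Neighbours are related and tend to resemble each other, so base your error bars on variation among chains or replicate filters.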